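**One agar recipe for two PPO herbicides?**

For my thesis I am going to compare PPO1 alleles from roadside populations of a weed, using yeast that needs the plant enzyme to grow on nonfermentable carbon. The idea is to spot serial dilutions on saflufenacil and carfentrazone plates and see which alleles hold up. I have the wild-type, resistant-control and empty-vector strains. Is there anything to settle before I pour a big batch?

Test wild type first and pick the plate pH separately for each herbicide. With Bassia scoparia PPO1 in yeast, moving from pH 6 to pH 3 strengthens saflufenacil and weakens carfentrazone. A big batch at one pH can therefore leave you with plates on which every allele grows.

For that enzyme, 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6 nearly eliminate wild-type growth while resistant variants form dense spots. Treat those as starting points for your own gene and strain.

Pour a small pilot at both pH values with 0, 5, 20, 100 and 500 µM of each compound mixed into the agar, holding DMSO constant. Spot your three controls. On the zero-dose plates, the empty-vector strain should fail and the other two should grow. Then look for the lowest dose that stops wild type and leaves the resistant control growing.

Pour each big batch at the pH and dose that pass, and keep wild type on every plate. If a compound never stops it, assess that one with enzyme or whole-plant assays.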